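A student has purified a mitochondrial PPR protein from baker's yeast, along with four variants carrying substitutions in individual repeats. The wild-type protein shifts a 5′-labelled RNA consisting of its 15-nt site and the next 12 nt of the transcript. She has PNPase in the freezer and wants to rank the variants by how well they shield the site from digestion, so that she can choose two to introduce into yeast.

**1. Can she rank the variants on her existing RNA?**

That would be risky. PNPase can engage the 3′ tail and continue through the occupied site, probably by displacing the protein. About 8 nt may be enough. If even the wild type gives no protection, every variant will look equally defective.

**2. What should she use and measure?**

She should order an RNA ending 0–1 nt after the site, with a 3′ hydroxyl. For each protein, she should preincubate several doses with it, digest, and calculate:

Survival = full-length signal with protein and PNPase ÷ full-length signal with protein alone.

She can then compare variants at matched doses. No shorter band is expected. Boundary mapping needs a separate tailed RNA and an enzyme such as Dis3.

**3. What must hold before she trusts the ranking?**

Evidence for the tail effect is thin and differs between labs, so she should test the wild type on both RNAs first. Protection may be partial, but it should rise with dose and disappear with BSA or a similar nonbinding RNA.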